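An analyst extracting saline-washed plankton would naturally assume that the selenite recovered was inside them. Yet some clings to their surfaces and inflates the internal figure. Washing with phosphate, which probably displaces it, should bring the reading down to a plateau.

Likewise, host RNA purified with virus shells looks like cargo, although cellular RNA survives the same purification without any shells. The proper baseline is the matching fraction from uninfected cells. Both measurements mistake nearby material for contents.

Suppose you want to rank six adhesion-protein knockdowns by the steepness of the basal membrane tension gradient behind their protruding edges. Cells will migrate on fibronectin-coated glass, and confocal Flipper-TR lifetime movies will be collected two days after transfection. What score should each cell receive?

This target also has a close neighbour whose signal can be booked as its own. At the outline, the optical section includes free upper membrane, the counterpart of the surface selenite or stray RNA. It reads about 0.25 ns above adhered membrane, which probably accounts for a high-lifetime rim of 1–2 µm that persists without protrusion. The real gradient totals only about 0.2 ns, so a knockdown that abolishes it could still score well on edge minus interior. You cannot wash this neighbour away, so exclude it by position:

1. Assign front and rear by edge motion.
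2. Average lifetime in 0.5 µm bins from the outline.
3. Discard the width over which the pooled rear profile flattens, initially 2–3 µm, at both ends.
4. Score the front's linear decline from there to 10–12 µm, using one window for all knockdowns.
5. Confirm that rear slopes are near zero.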